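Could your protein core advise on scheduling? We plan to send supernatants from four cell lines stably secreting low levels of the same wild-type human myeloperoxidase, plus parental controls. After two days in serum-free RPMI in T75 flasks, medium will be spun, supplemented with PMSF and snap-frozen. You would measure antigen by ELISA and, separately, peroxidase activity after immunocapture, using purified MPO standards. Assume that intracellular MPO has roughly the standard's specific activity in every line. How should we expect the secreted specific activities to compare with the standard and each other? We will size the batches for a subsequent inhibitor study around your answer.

The simple expectation is that one sequence gives one specific activity. However, purified standard is normally mature neutrophil enzyme that was stored in granules, whereas your secreted material will probably be largely proMPO that has spent up to two days in warm medium. Being a precursor is not itself much of a problem, since proMPO carrying heme is active. Any heme-free precursor that escapes would count as antigen without contributing activity, though, and normal intracellular activity does not exclude that.

Handling after harvest worries me less. PMSF targets serine hydrolases, one snap-freeze should be tolerable, and immunocapture washes away reversible inhibitors from the medium. Parental controls cover background. None of these steps can restore enzyme damaged in the flask.

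That leaves the two days of conditioning. MPO can be irreversibly inactivated by peroxide and by the hypochlorous acid it makes. RPMI supplies plenty of chloride, while cells and medium components can supply a steady trickle of peroxide. Without serum, much of the protein that would absorb oxidants is gone, although the amino acids should scavenge some hypochlorous acid. Because you have so little MPO, even modest peroxide production means considerable exposure per molecule. Damaged enzyme may well remain visible to the ELISA. Lines also differ in how they produce and clear peroxide, so the surviving fraction need not match.

I would therefore expect secreted specific activities below the standard and unequal between lines. I am moderately confident of the direction, but cannot predict the size or ranking, and differences would not imply intrinsically different enzymes.

Please schedule one small pilot before fixing batch sizes, comparing a harvest after several hours, concentrated if necessary, with the two-day harvest for each line. Falling activity per unit antigen would favour shorter, repeated collections. Then size the inhibitor batches on measured activity per millilitre, because ELISA mass could leave you substantially short.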